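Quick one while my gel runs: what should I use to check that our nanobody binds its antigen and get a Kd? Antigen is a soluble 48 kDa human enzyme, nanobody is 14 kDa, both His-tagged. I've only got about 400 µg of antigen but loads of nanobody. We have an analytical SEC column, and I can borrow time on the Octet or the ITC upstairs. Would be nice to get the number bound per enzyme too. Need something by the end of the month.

Use the Octet for Kd and SEC for stoichiometry.

Lightly biotinylate the nanobody (1:1), desalt, and load streptavidin tips to about 0.5 nm. Avoid Ni-NTA or anti-His tips, which would capture both proteins. Run twofold antigen dilutions from 200 nM in PBS with 0.1% BSA and 0.02% Tween-20, allowing 5 minutes on and 15 off, with buffer-only and unloaded-tip references. This needs under 20 µg. If the enzyme is oligomeric, immobilise it instead to avoid avidity.

For SEC, run 30 µg of antigen with 0, 0.5, 1, 2 and 3 equivalents of nanobody. The ratio where the complex stops growing and free nanobody appears gives the number bound per 48 kDa chain. Counting chains per enzyme takes mass photometry or SEC with multi-angle light scattering, since elution volume also depends on shape and dissociation.

Keep ITC as backup. It gives both numbers, but takes about 150 µg per small-cell run and struggles below a few nanomolar.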